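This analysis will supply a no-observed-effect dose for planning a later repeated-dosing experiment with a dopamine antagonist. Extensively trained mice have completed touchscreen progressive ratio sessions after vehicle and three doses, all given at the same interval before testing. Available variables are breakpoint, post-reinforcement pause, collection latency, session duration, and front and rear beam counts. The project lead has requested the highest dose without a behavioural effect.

A dose will qualify only if both trained performance and spontaneous activity match vehicle within prespecified margins. Relying on breakpoint and latencies could set it too high, since familiar cued responses may remain normal after general movement has declined.

For each beam, we will compute breaks per session minute and estimate paired differences from vehicle. A reliable fall at either beam will disqualify that dose, whatever the task scores show. Because activity is not always the more sensitive measure, we will determine both thresholds and supply the lower, for this dosing interval only.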